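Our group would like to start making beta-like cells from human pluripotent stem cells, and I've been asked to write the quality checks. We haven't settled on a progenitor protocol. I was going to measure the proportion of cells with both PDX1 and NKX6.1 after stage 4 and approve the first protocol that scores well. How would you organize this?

Make approval depend on beta-like cell yield. At least one protocol that omits BMP inhibition scores well on your two markers, yet its progenitors express CDX2, an intestinal marker, and very few become C-peptide+.

For each candidate, stain PDX1, NKX6.1 and CDX2 in the same stage 4 sample, with definitive endoderm to define background. Record triple-positives as a proportion of all PDX1+/NKX6.1+ cells. Ignore the culture-wide CDX2 figure, which can reflect NKX6.1-negative cells in a perfectly productive culture.

As that proportion has no established limit, pair it with NEUROD1 and NKX2.2 staining of a sister well after three days of your induction. Let further wells continue to the beta-like stage.

When a candidate without a BMP inhibitor induces badly and shows high co-expression, repeat it with and without 50 ng/mL Noggin over stages 2–4. Both arms matter because Noggin's effect depends on line and protocol. When one induces badly despite low co-expression, review your induction conditions. Approve the candidate that meets your C-peptide+/NKX6.1+ requirement, whatever its CDX2 reading.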